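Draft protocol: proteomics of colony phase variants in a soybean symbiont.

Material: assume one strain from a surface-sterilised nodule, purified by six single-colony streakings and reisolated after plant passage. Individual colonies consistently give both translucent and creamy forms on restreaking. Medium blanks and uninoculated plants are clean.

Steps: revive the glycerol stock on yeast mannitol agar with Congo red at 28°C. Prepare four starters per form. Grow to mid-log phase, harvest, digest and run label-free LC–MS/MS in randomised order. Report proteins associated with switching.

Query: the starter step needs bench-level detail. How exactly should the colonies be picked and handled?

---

Ordinarily I would say to touch one isolated colony per starter, but that assumes each colony grew from one cell. Here individual colonies consistently yield both forms. Rapid reversible switching could do that, and so could two organisms travelling together.

Clean blanks and control plants argue against contamination from your materials, but say nothing about a companion from inside the nodule. Six streakings sound decisive, yet soybean rhizobia make sticky exopolysaccharide, and a loop can drag mixed clumps across plate after plate. Nodules can house more than one strain, so plant passage need not separate them either. Congo red will not reliably distinguish two rhizobia. I cannot say that a mixture is certain, but it is a serious risk, and it would turn strain differences into apparent switching proteins. I would therefore disperse the cells before picking and confirm identity before the proteomics.

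For the protocol, lift a young colony of each form into a separate 1 mL portion of sterile buffered saline containing about 0.05% Tween 80. Vortex with sterile glass beads for one to two minutes, repeating until phase contrast shows mostly single cells. Spread tenfold dilutions on your agar and incubate at 28°C, allowing up to two weeks for slow growers. From sparse plates, choose well separated, unsectored colonies and repeat the dispersal and plating once. Then photograph four colonies per form and transfer each with a fresh loop into its own 5 mL of yeast mannitol broth. Plate a dispersed sample at harvest to record the proportions of the two forms.

Sequence the genomes of both forms from these starters, since 16S can miss distinct bradyrhizobia. If they breed true and prove to be different strains, you had a mixed culture. Report proteins as associated with switching only if the forms are essentially isogenic and dispersed single cells still give rise to both.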